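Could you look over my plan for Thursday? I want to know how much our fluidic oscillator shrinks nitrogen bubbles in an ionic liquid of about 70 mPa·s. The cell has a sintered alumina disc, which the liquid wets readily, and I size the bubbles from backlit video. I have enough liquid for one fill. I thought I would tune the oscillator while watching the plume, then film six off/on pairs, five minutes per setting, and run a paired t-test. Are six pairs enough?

That schedule would probably understate the oscillator's effect, perhaps losing half of the true diameter difference. After oscillation in a viscous, wetting liquid, a porous disc can make steady bubbles roughly 25–45% smaller than before, probably because reverse pulses pull liquid into the pores and narrow them. This lasts about half an hour, or possibly until the disc is dried. Your tuning would spoil even the first "off" video, and extra pairs would not help.

Work in this order instead.

1. Install a clean, dry disc. Tune the oscillator with the cell isolated, and set the focus and lighting under steady flow.
2. Let bubble size settle, then take all six steady videos. Spread them over as long as the oscillatory videos will take, and plot diameter against time to estimate drift.
3. Turn on the oscillator, match the mean flow at the cell outlet, let size settle again and take all six oscillatory videos.
4. If you have time, return to steady flow and film at intervals for an hour or more. Label these videos by time since switching. Never add them to the baseline or use them to correct drift.
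5. Calculate the number-mean diameters before (S), during (O) and after (P) oscillation. Report 1 − O/S as the reduction and 1 − P/S as the carryover. Check that S − O clearly exceeds the extrapolated drift.
6. Overlay the histograms. Carryover tends to resemble a blend of the two modes. Recovery requires both the mean and the distribution to return within baseline scatter, so a plateau is not enough.

Drop the paired test and report repeated measurements of one run. An independent repeat requires draining, cleaning and drying the cell and disc, then recovering the original baseline.

The evidence for this memory is thin, and sealed cells may exaggerate it. Step 4 shows its size in your rig. When you get more liquid, add an equally long steady-only run.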